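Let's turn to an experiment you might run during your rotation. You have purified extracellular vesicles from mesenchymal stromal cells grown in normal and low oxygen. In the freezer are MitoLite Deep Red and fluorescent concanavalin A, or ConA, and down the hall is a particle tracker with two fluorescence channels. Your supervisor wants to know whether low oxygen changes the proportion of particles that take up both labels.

The count you get for one dye can depend on what else was in the tube, even when the targets are unrelated. Introduce ConA and MitoLite at the same moment, and you may lose nearly every MitoLite event. Both oxygen conditions would then appear to lack double positives. Is ConA blocking access or quenching the dye? We don't know.

So you stagger the additions. Ten microliters of vesicles get one microliter of titrated MitoLite and sit in the dark at room temperature. An hour is a sensible guess. Then comes one microliter of ConA, with no wash. Around the two-hour mark, bring the volume to one milliliter with PBS and measure.

You must still check, because the evidence behind this is narrow and you may lose up to about a third of your MitoLite positives anyway. For each oxygen condition, stain matching aliquots with each dye by itself. Divide fluorescent concentration by scatter concentration, and ask how much of that fraction survives dual staining in each color. If the drop is bigger than your replicate spread, try waiting longer or using less ConA.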